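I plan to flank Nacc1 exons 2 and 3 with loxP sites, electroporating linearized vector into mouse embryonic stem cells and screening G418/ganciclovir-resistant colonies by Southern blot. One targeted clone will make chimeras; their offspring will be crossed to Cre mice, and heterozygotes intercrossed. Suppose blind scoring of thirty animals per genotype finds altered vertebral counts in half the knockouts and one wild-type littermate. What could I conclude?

I'm looking at about 15 of 30 knockouts against 1 of 30 wild types, which is far beyond chance or the ordinary variation these littermates show. What I need to decide is whether something other than Nacc1 loss could travel with the genotype.

With only one clone, I wonder first about an extra vector copy disrupting another gene. Ganciclovir selects against random integrants that retain thymidine kinase, and a Southern blot with an internal probe would reveal additional copies. More decisively, an unlinked insertion would segregate independently of Nacc1 through the Cre cross and intercross, appearing about equally in knockouts and wild types. To produce this split, it would have to lie close to Nacc1 and also happen to affect vertebral patterning. That is an unlikely coincidence, and the same reasoning covers mutations acquired in culture.

Next I think about what is necessarily linked, namely the flanking stem cell DNA and any retained neo cassette. Vertebral counts do vary among strains, and a cassette can disturb neighbouring genes. But littermates control for the unlinked background, and a single flanking region would have to take the frequency from about 3% to 50%. I have no particular reason to expect that. If Cre removes neo along with the exons, the cassette concern goes too. Homozygous floxed animals without Cre would be a useful check on the flanking region.

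So I would conclude that deleting Nacc1 exons 2 and 3 disturbs vertebral patterning with incomplete penetrance, about 50% on this background, provided the deletion and loss of protein are confirmed as usual. The one affected wild type fits normal background variation. I couldn't yet say which tissue or pathway is responsible, and I would compare regional and total counts to distinguish a change in vertebral identity from a change in segment number.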